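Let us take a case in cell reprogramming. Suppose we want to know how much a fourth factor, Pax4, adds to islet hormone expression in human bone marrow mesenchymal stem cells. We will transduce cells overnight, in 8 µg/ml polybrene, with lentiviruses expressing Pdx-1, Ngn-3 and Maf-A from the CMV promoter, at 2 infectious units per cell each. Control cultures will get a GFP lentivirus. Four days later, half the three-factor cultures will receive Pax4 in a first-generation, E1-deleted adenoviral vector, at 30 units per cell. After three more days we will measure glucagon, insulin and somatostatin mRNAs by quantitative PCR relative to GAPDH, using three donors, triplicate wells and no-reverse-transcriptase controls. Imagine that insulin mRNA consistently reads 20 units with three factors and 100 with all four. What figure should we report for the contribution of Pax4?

Dividing 100 by 20 gives fivefold, but we must first ask what differs between the cultures. One group received both Pax4 and a substantial dose of adenovirus, while the other received neither. The GFP lentivirus does not control for that second infection.

Would the vector alone matter? Deleting E1 largely prevents replication, but a first-generation vector retains other viral genes, including E4. Their products, together with the stress and NF-κB signaling triggered by infection, can increase transcription from the CMV promoter. That is the promoter driving our Pdx-1, Ngn-3 and Maf-A. The adenovirus could therefore raise all three factors, two of which act directly on the insulin promoter, and three days is ample time for insulin mRNA to follow. Because the factors cooperate, a modest rise in each could explain much of the increase.

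Three donors and triplicate wells cannot separate these explanations, since every four-factor well shares the same confound. Normalizing to GAPDH will not remove it either.

We need three-factor cultures given a matched empty or GFP adenovirus at 30 units per cell on day four, and we should measure the three transgene mRNAs in each group. If that control reads 20, Pax4 adds fivefold. If it reads 100, Pax4 adds nothing detectable.

For now, we can report a fivefold increase with the Pax4 adenovirus, but no figure for Pax4 itself.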